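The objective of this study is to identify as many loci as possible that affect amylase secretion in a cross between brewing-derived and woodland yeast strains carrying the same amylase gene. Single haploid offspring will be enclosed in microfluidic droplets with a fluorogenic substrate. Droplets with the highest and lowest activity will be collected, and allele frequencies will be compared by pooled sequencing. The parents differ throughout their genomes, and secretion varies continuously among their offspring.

Before any droplet selection, the hybrid's spores will undergo two rounds of random mating and sporulation in large, unselected populations, giving three meioses altogether. Linked alleles with opposing effects can mask each other after a single meiosis, so separating them should increase both locus count and resolution. If time runs short, we will cut repeat droplet sorts first, since they largely reinforce signals already exposed. Frequency differences will retain their signs during smoothing. Because other laboratories report mixed outcomes, we will verify the benefit against identically sorted one-meiosis offspring at the same false discovery rate.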